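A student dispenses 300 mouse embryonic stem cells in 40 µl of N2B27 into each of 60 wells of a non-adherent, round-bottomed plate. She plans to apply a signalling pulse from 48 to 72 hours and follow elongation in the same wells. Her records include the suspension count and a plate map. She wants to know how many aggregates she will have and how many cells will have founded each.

**1. When does counting one aggregate per culture mislead, and does it here?**

It misleads when roughly 800–1,000 mouse ES cells are grown in hanging drops of N2B27, where several unequal aggregates typically develop. This student uses that medium, but her cells are in non-adherent, round-bottomed wells. They collect at the bottom and coalesce into a single body, so the usual expectation applies.

**2. What yield and starting size should she plan around?**

She should expect 60 wells × one aggregate per well, or 60 aggregates, each founded by approximately 300 cells. Neither figure needs a correction. The 300 describes the input, and the cells will have multiplied by the time she treats them.

**3. How should she proceed on day two?**

She should make the routine microscope check that each well contains one aggregate, then give the pulse as scheduled. Leaving the aggregates in their own wells prevents them from fusing with one another. She still needs to score elongation, because successful aggregation does not guarantee a particular shape.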